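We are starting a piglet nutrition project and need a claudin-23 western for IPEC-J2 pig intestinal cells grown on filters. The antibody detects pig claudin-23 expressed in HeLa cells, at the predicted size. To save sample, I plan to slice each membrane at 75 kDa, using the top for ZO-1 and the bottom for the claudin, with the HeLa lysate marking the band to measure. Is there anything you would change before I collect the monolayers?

Move ZO-1 to another blot, because your claudin could be on the upper piece. Some claudin assemblies withstand SDS, so the native protein need not line up with a transfectant. In human colonic cells, claudin-23 can sit near 130 kDa, about four times its monomer mass. The evidence for that is narrow, and you will have to establish the position in pig cells yourself.

1. Prepare monolayers with a non-silencing siRNA and two independent claudin-23 siRNAs, matched for confluence and days on filters. Verify depletion by qPCR.
2. Resolve and transfer roughly 15 to 250 kDa, then image each lane from top to bottom.
3. Measure the bands that both siRNAs weaken, wherever they lie, and confirm that junctional staining also weakens. Bands that resist effective silencing are probably background.
4. Use single-claudin HeLa transfectants to check recognition and cross-reactivity.
5. Record the observed masses together with your lysis, reduction and heating conditions.

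If only the monomer responds, you can return to slicing membranes under that same protocol.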